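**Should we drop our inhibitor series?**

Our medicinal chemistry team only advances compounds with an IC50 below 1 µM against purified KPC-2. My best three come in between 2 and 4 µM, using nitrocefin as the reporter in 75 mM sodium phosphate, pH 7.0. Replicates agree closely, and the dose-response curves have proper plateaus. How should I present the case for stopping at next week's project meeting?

**Best answer**

Remeasure before you decide, because your compounds may pass. Phosphate itself competes for the KPC-2 active site, with a Ki of approximately 7 mM. At 75 mM, you can expect IC50 values for active-site inhibitors, as well as substrate Km, to be severalfold too high. Tight replicates cannot expose a bias shared by every well.

Switch to pH 7.0 buffer containing 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, with under about 0.5 mM phosphate coming from stocks. Redetermine the nitrocefin Km there, since it affects your choice of substrate concentration. Then repeat the titrations with a fixed preincubation time and avibactam as a control. Don't just divide your old values by a correction factor, as the shift depends on conditions and is unknown for your compounds.

To confirm the interference, measure nitrocefin saturation curves across 10–100 mM phosphate at one pH, topping up with NaCl to the same ionic strength. Competition raises Km and leaves kcat alone. Finally, ask which buffer, concentration and salt the 1 µM cutoff assumes.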